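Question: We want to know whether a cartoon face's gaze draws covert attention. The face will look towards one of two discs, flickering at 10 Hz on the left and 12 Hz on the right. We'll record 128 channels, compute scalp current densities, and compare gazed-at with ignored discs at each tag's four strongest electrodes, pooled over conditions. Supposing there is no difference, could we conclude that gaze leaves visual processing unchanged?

Best answer: You would be using the place where a signal is largest to find out whether it changes anywhere. That works if the whole pattern is multiplied by one factor. If the pattern widens, its edges can change a good deal while its centre stays put. Pooling protects against circular selection, but leaves that assumption intact.

Your four electrodes will usually be contralateral to each disc. Attention effects on flicker responses can nevertheless be ipsilateral, possibly because attention broadens the response, though that explanation is untested. Whether gaze cues do this needs checking. If they do, you could declare an effective cue ineffective.

A null would therefore speak only for those electrodes. To address your real question, subtract ignored from gazed-at maps for each participant and tag, and run a cluster-based permutation test across both hemispheres. Threshold paired t-values at p < .05 and sum adjacent values of the same sign. Randomly flip the signs of participants' whole maps at least 1,000 times, saving the largest absolute sum each time. Compare your clusters with that distribution's 95th percentile, tightening the criterion to allow for two tags.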